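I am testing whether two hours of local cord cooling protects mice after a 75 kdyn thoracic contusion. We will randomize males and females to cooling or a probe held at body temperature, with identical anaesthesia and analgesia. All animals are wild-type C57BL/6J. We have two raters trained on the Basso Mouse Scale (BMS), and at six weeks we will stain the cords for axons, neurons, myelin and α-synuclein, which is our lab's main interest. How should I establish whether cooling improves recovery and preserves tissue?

Ordinary drug-free scoring, backed by histology, will answer this. BMS can misrepresent protection when one group has altered dopamine signalling, as constitutive α-synuclein knockouts do. Injury may then expose weak drive to surviving stepping circuits, and scoring before and after a D1/D5 agonist helps to reveal it. Your mice are all wild type, and α-synuclein is simply something you stain after death. Neither group brings a dopamine defect to the injury, so you have no reason to add a challenge.

1. Choose the primary outcome in advance, such as day 42 BMS, and set group sizes from your lab's variability and the smallest worthwhile difference.
2. Acclimatize the mice to the open field and record baseline scores.
3. Randomize within sex, concealing allocation until the impact is delivered. Record actual force and displacement, and apply exclusion rules written beforehand.
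4. Have both raters, blinded to treatment, observe each mouse for four minutes on days 1 and 3, then weekly from day 7. Test at a consistent time of day and average the left and right hindlimb scores.
5. Fit a repeated-measures model with treatment, time, their interaction and sex, treating the mouse as the experimental unit. Report the day 42 difference with its confidence interval, along with the proportion achieving plantar stepping (BMS of at least 4).
6. On coded sections, measure spared white matter and count axons and neurons out to about 600 µm on either side of the epicentre. Counts can differ even when area does not. Examine the results by sex, and report α-synuclein staining as a secondary outcome.

Read the results in the usual way. Higher scores with greater sparing support neuroprotection, while lower scores with less sparing suggest harm. If the groups are similar, use the confidence intervals to say how large a benefit remains plausible.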